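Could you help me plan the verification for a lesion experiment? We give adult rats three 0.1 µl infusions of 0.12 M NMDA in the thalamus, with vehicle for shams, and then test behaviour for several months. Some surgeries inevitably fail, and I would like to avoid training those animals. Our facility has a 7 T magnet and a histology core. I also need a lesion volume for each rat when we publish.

Book the magnet for the day of surgery, and plan on NeuN staining for the published volumes.

At 7 T, waiting days for oedema gains you nothing. A successful infusion is already sharply bright at one hour, after which the signal shrinks, vanishing by about two weeks. Vehicle leaves just a trace along the track.

1. At one hour, collect T2-weighted turbo-RARE images with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices.
2. Verify that the dark needle track ends on target. Outline the brightness on each slice, add the areas and multiply by slice spacing.
3. Match your first scans, shams included, to histology and choose a cutoff. Exclude later rats that fall below it before training.

Never report this as lesion volume. It is about five times too big on average, and dividing by five fails because individual rats differ widely.

Routine cresyl violet errs the other way. Glial staining hides the boundary, so low-magnification outlines lose roughly half the lesion, and more at survival times like yours.

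4. Cut 40 µm sections and block them free-floating. Incubate in mouse anti-NeuN (1:2000, 18 hours, room temperature), followed by biotinylated secondary (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine.
5. Pick a random start and outline the area lacking neurons, including gliosis, on every fourth section.
6. Calculate volume as summed area × 0.16 mm, sampling more densely if the Gundersen-Jensen coefficient of error exceeds 7%.
7. If tissue has collapsed, compare spared volume against shams too.

Experience in other labs is mixed, and weaker magnets or smaller doses may show signal later, so treat your first batch as a test. Try both stains on it, measuring an undamaged structure with each to check for unequal shrinkage.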